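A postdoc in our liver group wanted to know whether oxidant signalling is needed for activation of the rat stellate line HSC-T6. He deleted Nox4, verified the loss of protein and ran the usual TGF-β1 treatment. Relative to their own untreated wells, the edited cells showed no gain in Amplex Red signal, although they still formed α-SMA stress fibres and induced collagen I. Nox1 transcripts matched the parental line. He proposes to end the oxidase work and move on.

Stopping would be premature, because he has not shown that peroxide production fell. Cells lacking NOX4 can lose the stimulated increase while running at a higher resting output maintained by NOX1. NOX1 expression need not move, even as p22phox, the subunit shared by NOX1–4, goes up. His checks would miss all of this, and it could conceal nearly all of the response's oxidase dependence.

I recommend the following work, of which the second item matters most.

1. Run Amplex Red on parental and edited cells after 24 hours with vehicle or 2 ng/mL TGF-β1. Express each result as H₂O₂ / (mg protein × hours).
2. Compare the four rates directly, without dividing by vehicle. A low plateau in the knockout means depletion worked, but a high plateau suggests a second source.
3. Profile the remaining NOX and DUOX isoforms, Cyba (p22phox), Noxo1, Noxa1, Rac1 and the NOX2 partners, confirming changes by immunoblot. Any detectable isoform remains a candidate.
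4. Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read H₂O₂ at 24 hours and markers at 48 hours. Losing both suggests another oxidase, but the drug hits other flavoproteins, so viability checks and genetic confirmation are needed.
5. Silence the candidate, probably Nox1, with siRNA in the knockout, and require both peroxide and marker induction to decline. Transient silencing comes first because stable double knockouts may be unobtainable.
6. Perform single and combined knockdowns in unedited cells and a second line. If only the combination blocks activation, the redundancy is more than an adaptation to editing.

Agreement across these tests would justify reporting redundant isoforms. Oxidase independence deserves consideration only if activation survives demonstrably suppressed output.

The evidence for a raised baseline is narrow and laboratories disagree, so he should check it in this line. Whether p22phox causes the extra activity is unproven, and lowering it to parental levels would test that.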